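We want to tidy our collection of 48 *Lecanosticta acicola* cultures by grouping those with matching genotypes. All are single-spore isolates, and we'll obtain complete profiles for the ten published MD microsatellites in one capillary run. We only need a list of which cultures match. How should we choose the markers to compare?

Size drift between runs needn't trouble you, since everything will run together.

Several markers can report on the same DNA, and so exaggerate the amount of independent evidence. Yours do: MD11 is nested in MD1, and MD6 overlaps MD10. In a test of random mating, that creates association resembling clonality, so you would first keep just one of each pair.

Your list, though, makes no assumption of independence. Reading a region twice leaves identical cultures identical, and cannot erase a difference elsewhere.

Use all ten markers. Call alleles with one set of size bins, assign multilocus genotypes in poppr, and group the cultures whose profiles agree throughout.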